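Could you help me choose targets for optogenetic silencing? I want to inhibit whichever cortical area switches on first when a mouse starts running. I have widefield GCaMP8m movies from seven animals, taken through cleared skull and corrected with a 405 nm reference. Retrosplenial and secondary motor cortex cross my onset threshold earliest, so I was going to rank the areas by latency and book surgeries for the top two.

Hold the surgeries until you have built the same latency map from GFP-only mice. Under intact bone, running can trigger rapid brightening and slower dimming with no calcium indicator at all, and your reference channel may not cancel it. An area could therefore cross threshold first because of its blood vessels.

Match the controls for skull preparation, expression pattern, microscope, and running speed. Use the same correction and the same ΔF/F = (F − F0)/F0, taking F0 from the preceding rest. If their early and late traces are flat, your existing ranking is reasonable.

Otherwise, subtract the GFP time course from the GCaMP time course in each area. Bootstrap animals, then running starts, and rank only areas with a clear excess. The subtraction is approximate, so treat close latencies as ties and confirm the leaders electrically.

A glass-window cohort would help, since glass removes most of the rapid artifact while leaving the slow fall. Only one lab's controls underpin this concern, which is another reason to measure it yourself.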